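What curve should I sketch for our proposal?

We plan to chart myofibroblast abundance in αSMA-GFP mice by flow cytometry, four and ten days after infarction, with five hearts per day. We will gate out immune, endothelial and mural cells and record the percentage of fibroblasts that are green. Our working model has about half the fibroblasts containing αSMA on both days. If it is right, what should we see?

Vascular smooth muscle also makes αSMA, but your mural exclusion deals with that.

What concerns me is using one marker to count another across a period of change. If the marker's coverage varies, you measure that variation along with the biology. Transfection offers a similar warning: for unknown reasons, cells expressing one plasmid from a mixture often fail to express the rest, so a single marker gives the wrong count.

There the count runs high, whereas yours will run low, and mainly at the first point. Expect about 11% green on day 4 and 47% on day 10. You would announce a fourfold expansion in a population whose share hadn't changed.

Those estimates come from this particular line, on limited evidence. At day 4, nearly 90% of green cells contain αSMA, yet about 80% of αSMA-positive cells show no GFP, probably because the reporter lags. By day 10, both kinds of agreement exceed 90%. Early dark cells therefore can't be scored as αSMA-negative, and tighter gates won't find them.

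Fix, permeabilize and stain for αSMA on both days, setting thresholds with fluorescence-minus-one controls and uninjured fibroblasts. Plot the antibody-positive percentage, and reserve GFP-only counting or sorting for a validated day such as day 10.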